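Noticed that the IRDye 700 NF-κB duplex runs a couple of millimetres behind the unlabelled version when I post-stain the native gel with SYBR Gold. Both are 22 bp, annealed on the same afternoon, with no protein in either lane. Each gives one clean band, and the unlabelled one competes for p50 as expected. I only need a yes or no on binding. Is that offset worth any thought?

No, that offset is expected. IRDye 700 adds enough bulk to slow a 22 bp duplex slightly, and the single clean bands and normal competition suggest both duplexes are fine. Go ahead and score p50 binding against the labelled probe's own no-protein lane.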